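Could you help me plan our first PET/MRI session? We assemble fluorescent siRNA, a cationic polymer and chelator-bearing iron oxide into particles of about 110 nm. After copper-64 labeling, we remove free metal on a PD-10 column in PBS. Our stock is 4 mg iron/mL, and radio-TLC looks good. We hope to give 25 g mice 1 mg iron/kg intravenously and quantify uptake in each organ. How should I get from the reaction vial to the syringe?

Filter the column pool, and base the dose on what comes through. Desalting electrostatic complexes into PBS can generate micron-scale aggregates that may be trapped in the lungs and exaggerate uptake there. TLC cannot reveal them. Skipping the filter to spare the particles saves only about a fifth of the material.

1. Rehearse the whole preparation with nonradioactive copper, measuring size by dynamic light scattering after labeling, desalting and filtration. Use the lowest chelator loading that labels efficiently. An excess can enlarge the particles to around 200 nm, where this filtration is unsuitable.
2. Equilibrate the column with about 25 mL PBS, load the reaction, and elute with PBS in fractions of about 0.2 mL.
3. Read radioactivity and fluorescence in every fraction. Combine the richest ones where the peaks coincide, about 1 mL altogether.
4. Pass this pool through a sterile 0.22 µm PVDF syringe filter.
5. In the rehearsal, require one size population with a polydispersity index below about 0.3. Run the filtrate on agarose with and without heparin, and accept it if free siRNA appears only with heparin. Check the radioactive batch by TLC.
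6. Measure the filtrate's activity per milliliter, and obtain its concentration from a calibration curve of your own particles.
7. Calculate volume as dose per kilogram × body mass ÷ filtrate concentration.

Dilution and losses can lower the concentration about twentyfold. If yours came to 0.2 mg iron/mL, each mouse would need 1 × 0.025 ÷ 0.2 = 0.125 mL. Using the stock figure would badly underdose it. Confirm that your animal protocol permits the volume and that it supplies enough activity for PET and enough iron for MRI.

This advice rests on a single particle platform, and better biodistribution is an inference from better size. Use the rehearsal to establish recovery and siRNA retention for your formulation.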